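**Identifying cells in altered organs**

Around the white pulp of a rat's spleen lies a broad band of B cells, most of which bear CD4. Their mouse counterparts lack it. An antibody panel transferred from mice therefore counts them as T cells, and removing CD4-positive cells is expected to discard many of them.

Similarly, the fly driver 4xhand-GAL4, used to silence genes in the heart, probably acts in accessory wing pumps too. Knocking down calcium entry with it damages wings and thereby shortens life, exaggerating the cost of heart dysfunction. In each case, the intended target receives credit that belongs elsewhere.

**Worked case**

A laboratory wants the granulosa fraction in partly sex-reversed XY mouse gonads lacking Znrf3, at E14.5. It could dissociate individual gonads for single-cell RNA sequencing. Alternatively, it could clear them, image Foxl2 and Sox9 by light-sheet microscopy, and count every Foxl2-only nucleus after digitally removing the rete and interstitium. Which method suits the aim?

Imaging would reach every nucleus, but would name each by a rule borrowed from normal organs, and so absorb any other cells that fit. Foxl2 is the counterpart of CD4 and the driver. The unintended targets are supporting-like cells, and including them would overstate granulosa differentiation.

In this mutant these Pax8-expressing cells become numerous and feminised, and appear to extend into the ovarian poles, outside the digital mask. Choose sequencing, cluster with XX and XY controls matched for stage and strain, and tally supporting-like cells and precursors apart from granulosa cells. If imaging is wanted for location, include Pax8 and retain dim signals, as the cells richest in Foxl2 have least. No known marker resolves the types fully, so the imaged count remains provisional without the transcriptomes.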